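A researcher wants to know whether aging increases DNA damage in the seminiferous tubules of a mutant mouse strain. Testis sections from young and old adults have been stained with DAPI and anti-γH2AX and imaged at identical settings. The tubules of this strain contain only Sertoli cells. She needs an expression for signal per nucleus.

Ordinarily, one averages intensity within DAPI and subtracts background, which overcounts if a stained neighbor blurs inward. Thus, measured intensity is I = N + A + B, summing nuclear signal, acrosomal signal and background.

In spermatids, N includes normal remodeling signal, while cross-reactivity might make A positive. That remains uncertain, and laboratories differ. Because no-primary and sex-body controls cannot isolate A, check spermatids with an acrosome marker and mask only where signals overlap.

Sertoli cells lack acrosomes, so A = 0 and N = I − B. Measure entire nuclei and compare per-mouse means.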